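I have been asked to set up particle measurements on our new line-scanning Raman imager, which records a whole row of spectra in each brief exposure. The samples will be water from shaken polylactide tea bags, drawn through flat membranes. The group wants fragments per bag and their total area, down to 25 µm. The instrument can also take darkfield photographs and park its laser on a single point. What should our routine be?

Most people would scan the whole membrane quickly, cluster the spectra and count the polymer patches. But full coverage does not ensure a full count. Fast point-by-point maps of polylactide can lose around half the particles and give much less area than optical targeting. Our line scanner might behave differently, and findings vary from lab to lab, so I need a reference to test it against.

First, I will filter little enough water that the fragments rarely touch, because optical counts read low when they do. I will keep the membrane flat and photograph it in darkfield. At 2 µm per pixel, a round 25 µm fragment covers about 120 pixels, comfortably over the 50 I need.

Second, I will find the particles with two passes of an adaptive Gaussian threshold, using windows above 49 pixels for large ones and above 9 for small ones, scaled to our resolution. This catches more real particles than a global Otsu threshold, along with more false positives. I will tune it against hand-marked images for count, area and Feret diameters, and treat the areas as estimates.

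Third, I will park the laser near each particle's centre, collect about 20 seconds of signal and search the library. Four 5-second accumulations at 3 mW, with 532 nm light and a 20× objective, suit polylactide. Anything unmatched goes down as unidentified.

Fourth, I will line-scan a few of the same fields and overlay the results, comparing confirmed counts and outlines and looking for fragments left unassigned, shrunken or split. Should we have to scan despite a mismatch, longer exposures or finer steps might help, and I would repeat the overlay afterwards.

The line scan becomes our routine only if it agrees closely enough for the group's needs. Otherwise, I will size from photographs and identify each fragment individually.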